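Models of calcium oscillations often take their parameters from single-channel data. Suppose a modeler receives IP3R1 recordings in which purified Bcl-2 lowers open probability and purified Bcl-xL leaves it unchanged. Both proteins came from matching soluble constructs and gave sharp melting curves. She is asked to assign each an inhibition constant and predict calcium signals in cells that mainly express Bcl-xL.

Leave the Bcl-xL constant unassigned until it has been measured with full-length protein. Soluble constructs usually lack the membrane anchor. Purified Bcl-2 inhibits without it, but Bcl-xL apparently does not, so entering zero inhibition could build an artifact into every simulation.

Request residues 1–233, an intact mass to exclude tail clipping, and evidence that nanomolar protein blocks Bax-mediated dye release from liposomes. Thermal stability cannot establish activity. Then fit new recordings comparing both forms at submaximal IP3. Label cellular predictions provisional, since the anchor evidence is sparse and comes from isolated nuclei.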